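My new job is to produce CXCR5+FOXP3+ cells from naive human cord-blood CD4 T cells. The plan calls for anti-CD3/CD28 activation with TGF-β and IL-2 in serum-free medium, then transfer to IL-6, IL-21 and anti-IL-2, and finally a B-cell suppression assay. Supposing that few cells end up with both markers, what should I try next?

I notice that the second stage withdraws support for what the first stage built, while promoting a competing fate. A recently acquired state may not survive that, so intensifying the treatment could make matters worse.

In mice, both anti-IL-2 and IL-6 with IL-21 erode culture-induced FoxP3, while added IL-2 holds CXCR5 down. My human cells may likewise trade one marker for the other, and I might abandon a usable cell source. That is only a suspicion, because human differentiation has its own requirements.

The mouse result suggests which alternative to test. Naive cells given TGF-β at activation, with IFN-γ and IL-4 blocked and their own IL-2 undisturbed, reach roughly 40% or more double-positives in one 3.5-day culture. I won't assume that yield or timing. I will split each donor's cells between the original plan and this simpler condition, titrating TGF-β around 5 ng/mL and staining daily for both markers. If my suspicion holds, FOXP3 should fall after transfer and persist better in the single culture. Since activation alone can raise human FOXP3, I will also require suppression before adopting either method.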